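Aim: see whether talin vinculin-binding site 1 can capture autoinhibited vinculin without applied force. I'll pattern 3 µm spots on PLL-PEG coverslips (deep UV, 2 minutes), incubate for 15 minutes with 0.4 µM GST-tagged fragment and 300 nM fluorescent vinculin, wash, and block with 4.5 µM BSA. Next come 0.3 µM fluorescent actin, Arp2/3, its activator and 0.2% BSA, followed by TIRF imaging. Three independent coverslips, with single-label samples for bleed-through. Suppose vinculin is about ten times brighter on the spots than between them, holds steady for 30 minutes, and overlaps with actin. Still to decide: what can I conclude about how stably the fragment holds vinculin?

Deep UV destroys the PEG and leaves spots that adsorb protein indiscriminately, which is how the fragment gets there. Vinculin is present at the same time, at a similar concentration, before any BSA. It will therefore compete for the bare surface and stick directly. Adsorbed protein commonly survives washing for well over 30 minutes, so both the tenfold contrast and the steady signal are expected even without talin.

The actin overlap doesn't settle it. Adsorption may open vinculin and expose its actin-binding tail, and the Arp2/3 activator could also settle on incompletely blocked spots. Single-label samples only test bleed-through, and three coverslips would repeat the same artefact.

I should coat with the fragment alone, wash, block, and only then add vinculin, running GST-only and BSA-only spots alongside. If vinculin is recruited well above those controls, I can follow its loss after washout, with unlabelled vinculin as a chase and a bleaching correction.

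As designed, I can conclude nothing about how stably the fragment holds vinculin, or even whether it captured it.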